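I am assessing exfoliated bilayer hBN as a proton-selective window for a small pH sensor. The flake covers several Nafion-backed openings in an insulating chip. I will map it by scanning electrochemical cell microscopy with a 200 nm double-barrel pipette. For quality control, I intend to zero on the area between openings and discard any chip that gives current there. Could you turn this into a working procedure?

Change the rejection rule first, because it could discard sound chips. A wrinkle lifts the flake off the insulator, leaving a tunnel. If that tunnel meets an opening, protons crossing the flake may follow it to the Nafion, probably through water. Evidence is sparse and comes from monolayers. In bilayers the effect is plausible but untested, and should be weaker, so check for it as follows.

1. Verify the thickness wherever you scan. Monolayers conduct readily, but expect nothing detectable from a four-layer terrace.
2. Collect atomic force microscopy height and adhesion images after adding Nafion, since coating creates wrinkles. Mark ridges a few nanometres tall and tens of nanometres across. Cover the surrounding openings too, as a ridge may connect to one outside your electrochemical scan.
3. Set your zero on flat supported flake, clear of ridges and rims. It should be at instrument noise, of order 10 fA. Including active ridges would raise it and could hide weak bilayer signals.
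4. Hold each landing for 500 ms and average the final 100 ms. Use the current between the barrels to confirm that quiet and active sites wet equally well.
5. Superimpose current on topography and follow every active supported line. This is the step that decides a chip's fate. Activity tracking a ridge to an opening supports real transport, even though the line will look as broad as your droplet. Activity with no such route needs investigating for damage or leakage.
6. Plot separate log-current histograms for flat supported flake, supported wrinkles, and the wrinkles, rims and smooth areas of the windows. Strain can ease proton crossing, so a bright rim need not be faulty.

Finally, confirm that uncovered Nafion gives far more current and that thick hBN gives none. If you later switch to vapour-grown film, pinholes and grain boundaries may dominate instead.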